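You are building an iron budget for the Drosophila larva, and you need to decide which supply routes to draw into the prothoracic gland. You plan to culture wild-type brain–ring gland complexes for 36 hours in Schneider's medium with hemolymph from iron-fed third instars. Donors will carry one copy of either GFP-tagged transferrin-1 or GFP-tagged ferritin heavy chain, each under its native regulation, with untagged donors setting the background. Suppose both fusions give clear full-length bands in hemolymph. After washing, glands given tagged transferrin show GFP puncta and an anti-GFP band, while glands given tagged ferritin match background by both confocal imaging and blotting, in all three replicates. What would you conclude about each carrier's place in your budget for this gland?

Both fusions reach the medium as full-length proteins, so failed secretion or cleavage in the donor cannot explain the difference. The transferrin signal exceeds the untagged background and appears on a blot, which makes autofluorescence unlikely. The blot could include adhering protein, but puncta persisting after washing fit endocytosis. That supports uptake of the protein, although GFP does not report whether iron is unloaded.

Ferritin is negative by two methods in three replicates, so chance is a poor explanation. Quenching in acidic compartments would hide fluorescence but would not remove the blot epitope. Generally unhealthy glands are also unlikely, since they accumulate transferrin under the same conditions. Rapid lysosomal destruction could erase both signals, though with continuous exposure I would expect some material in transit. The simplest reading is that little tagged ferritin enters.

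The question is then whether tagged ferritin stands in for native ferritin. Transferrin is a single chain carrying one GFP, whereas secreted insect ferritin is a cage of twelve heavy and twelve light chains. Having only one tagged allele might seem protective, but tagged and untagged subunits assemble together. With equal expression and random mixing, a typical cage would carry about six GFPs, and almost none would be free of them. Those bulky additions could obstruct a receptor-binding surface, and any untagged cages that entered would be invisible.

A full-length band shows that the subunit is intact, and native regulation supports normal expression, but neither shows that the particle is recognized normally. Imaging and blotting share this weakness, so their agreement does not remove it. Tag interference is only a risk, but it would produce exactly this result.

I would draw transferrin-1 as a supported route with unmeasured iron flux, and keep ferritin as a dashed, unresolved route without assigning it zero. My one check would be to give glands purified, untagged fly ferritin loaded with iron-57 and measure isotope accumulation against a protein-free filtrate of that preparation. I am fairly confident that the gland takes up transferrin, but these data cannot establish it as the sole or main supplier.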